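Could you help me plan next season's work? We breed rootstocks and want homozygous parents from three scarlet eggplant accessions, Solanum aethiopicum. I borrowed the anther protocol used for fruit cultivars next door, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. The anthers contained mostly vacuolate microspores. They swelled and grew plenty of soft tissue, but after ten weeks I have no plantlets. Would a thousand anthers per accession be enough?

The usual response is to plate more, but a medium that sends a genotype into callus will probably keep doing so. In common eggplant, some such genotypes give direct embryos within a month on an auxin-free medium. The evidence comes from one family and may not transfer to your species, so run this pilot first.

1. Reconfirm which anther length holds the most vacuolate microspores in each accession. Don't assume that common eggplant's 5.5–6 mm applies.
2. Keep buds from young plants at 4 °C for 24 hours, then surface-sterilise them.
3. Make the decisive comparison. For each accession, put three replicates of 15 anthers, concave side down, on your present medium. Put another three on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.
4. Give both sets eight dark days at 35 °C, followed by 25 °C with 16 hours of diffuse light daily.
5. After induction, subculture every 15 days on 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
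6. Look for globular structures from the first week, and section some to verify them. Tally embryos apart from callus, ignoring the somatic growth at the cut filament.
7. Transfer cotyledonary embryos to the MS recipe with the zeatin riboside omitted.
8. Check regenerants by flow cytometry and with markers heterozygous in the donor. A diploid may have doubled spontaneously, in which case it should retain under about 5% heterozygosity.

Adopt whichever medium gives each accession more normal embryos. Then divide your embryo target by the normal embryos obtained per plated anther, leaving out albino and malformed ones. Allow for losing more than half before acclimatisation is complete. That calculation will tell you whether you need a thousand anthers.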